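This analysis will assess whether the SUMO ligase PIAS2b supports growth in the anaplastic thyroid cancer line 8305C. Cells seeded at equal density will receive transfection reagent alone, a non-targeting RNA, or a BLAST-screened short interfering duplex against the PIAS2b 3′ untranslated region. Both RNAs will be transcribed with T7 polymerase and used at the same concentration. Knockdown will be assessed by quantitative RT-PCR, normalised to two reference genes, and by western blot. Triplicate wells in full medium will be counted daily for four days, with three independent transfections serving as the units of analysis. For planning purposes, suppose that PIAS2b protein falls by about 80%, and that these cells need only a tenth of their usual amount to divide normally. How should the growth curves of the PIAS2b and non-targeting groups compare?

An 80% knockdown leaves about 20% of the usual PIAS2b, twice what these cells need. If the curves nevertheless separated while the controls looked fine, the cause would have to be something those controls miss.

One candidate is silencing of partly complementary transcripts. BLAST does not exclude short seed matches, and the non-targeting RNA has a different seed. Such repression is usually modest, however, and would have to affect growth-limiting genes enough to change cell counts. That can happen, but nothing about this duplex makes it the expected result.

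Another is that T7 transcripts carry 5′ triphosphates, which can activate RIG-I and slow growth unless removed. Both RNAs are made the same way and used at the same dose, so this burden should be largely shared, and the reagent-only wells will reveal it.

Finally, the blot averages over cells, so uneven delivery could hide some that fall below 10%. A clear growth deficit would need a substantial fraction with near-complete depletion alongside others that largely escaped. The average alone gives no reason to assume that split.

The PIAS2b and non-targeting curves should therefore be essentially the same over four days, although both may lie below reagent alone. This would not show that PIAS2b is dispensable, because the knockdown has not crossed the threshold at which it becomes limiting. Testing that requires depletion beyond 90%, or a knockout. If a deficit does appear, check that a PIAS2b construct lacking the 3′ untranslated region rescues it before attributing it to the target.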